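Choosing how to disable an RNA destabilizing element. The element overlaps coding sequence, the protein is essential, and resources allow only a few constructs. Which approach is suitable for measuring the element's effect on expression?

Use synonymous mutations, which can disable the RNA element while preserving the essential protein, and cross-check with a different allele.

I would make three constructs:

1. A wild-type control, carrying the same marker or editing scar as the mutants.
2. A mutant with several synonymous changes across the core motif or, for a hairpin, changes that break the stem.
3. An in-frame deletion of a few codons, provided the shortened protein still functions, or otherwise a second mutant using different synonymous changes. Agreement argues against an accidental effect of either sequence.

Keep codon optimality and GC content close to the original, because codon choice itself affects mRNA stability. Check predicted folding, and avoid creating miRNA sites or splice sites, especially CAG or TAG after a pyrimidine-rich tract. Given an upstream donor, a new acceptor can divert transcripts into decay, making you underestimate the element's effect. This can happen in budding yeast, but how often is unknown. For a hairpin, a compensatory mutant that restores pairing is another strong control if the codons allow it.

Edit the endogenous locus if that is easy in your system. Measure mRNA in at least three independent clones or cultures, with qPCR primers outside the changed region, and check protein too. Then confirm a longer half-life by metabolic labeling or transcriptional shutoff. If the mutants disagree, look for new junctions by RT-PCR and test whether disabling the donor closes the gap.

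If editing is difficult or extra protein is toxic, place the element in frame in a reporter and leave the essential gene alone. That also permits larger deletions when synonymous changes cannot disrupt the motif, though it loses the native context. Depleting the factor that binds the element is useful supporting evidence, but affects its other targets too.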